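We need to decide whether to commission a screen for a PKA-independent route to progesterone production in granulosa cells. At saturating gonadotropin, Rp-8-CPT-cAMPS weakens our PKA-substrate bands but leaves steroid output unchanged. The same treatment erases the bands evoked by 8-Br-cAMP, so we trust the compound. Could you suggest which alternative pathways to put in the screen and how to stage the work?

Hold the screen until you know whether another pathway is needed. A response driven entirely by protein kinase A (PKA) could give your pattern. A competitive antagonist that erases analog-evoked bands should be expected to remove part of the receptor-evoked signal. The activity left over may still saturate steroid production, because each readout has its own reserve.

First, collect matched gonadotropin curves for cAMP, phosphorylation and progesterone, and repeat the last two with antagonist. Report the steroid maximum and the fold shift, EC50 with antagonist divided by control EC50. A shift of a few fold with an intact maximum would reveal inhibition that your saturating dose concealed. That size is only a guide from smooth muscle, so rely on your own curves.

Second, inhibit PKA at another site by expressing the inhibitor peptide PKI alongside an inactive control. Confirm by blot that phosphorylation falls. H89 alone cannot settle this because it inhibits other kinases.

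If PKI shifts or lowers the steroid curve, PKA contributes. The screen becomes worthwhile if substantial output persists across doses despite strong, verified PKA inhibition.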